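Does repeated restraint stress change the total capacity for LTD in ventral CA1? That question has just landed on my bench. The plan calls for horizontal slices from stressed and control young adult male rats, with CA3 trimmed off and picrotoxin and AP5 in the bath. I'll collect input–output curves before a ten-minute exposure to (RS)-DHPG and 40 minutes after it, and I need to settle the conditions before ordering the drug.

The word that matters is capacity. With a ventral EC50 around 70 µM, the routine 100 µM will show me only about half of it. Stress could move that reading by changing drug sensitivity while leaving the maximum untouched.

So each group needs the whole curve: no drug, 10, 30, 100, 300 and 1,000 µM, with one condition per slice and matched dorsoventral levels. Just switching to 1 mM wouldn't tell me whether the response had levelled off.

Each 20 ml at 1 mM takes about 3.7 mg, which I'll dissolve freshly in saline before checking the pH. From plots of EPSP slope against fibre volley, I'll calculate percentage LTD as 100 × (1 − gradient after / gradient before).

I also need stable volleys at 1 mM, and extra slices showing that mGlu1 and mGlu5 antagonists together prevent the depression. If either fails, I'll retest at 300 µM. Once the highest two concentrations agree, I can fit variable-slope curves and compare maxima separately from EC50s. I'll order enough for both series and the antagonist controls.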